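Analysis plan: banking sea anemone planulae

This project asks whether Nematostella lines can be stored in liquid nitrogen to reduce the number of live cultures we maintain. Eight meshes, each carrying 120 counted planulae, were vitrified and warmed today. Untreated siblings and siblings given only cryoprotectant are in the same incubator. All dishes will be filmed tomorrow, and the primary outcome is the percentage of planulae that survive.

We will equate swimmers with survivors only after checking their size. Coral larvae can apparently break during vitrification and warming into pieces with normal shape and motion, so one animal may be counted repeatedly. That evidence is thin and may not extend to anemones, which our measurements will help establish.

At 24 hours, the count S will include only bodies that resemble controls in shape and travel forward. Ciliary beating or spinning will not qualify.

About 100 swimmers per group, sampled without regard to size, will be photographed in shallow wells under a flat meniscus, with a calibrated scale. Volume will be estimated as (4/3)πb²c, using the fitted ellipse's semimajor axis b and semiminor axis c. We will compare histograms and medians with those of untreated siblings, using the cryoprotectant-only group to identify chemical shrinkage.

Each mesh's result, 100 × S/120, will appear with its treated-to-untreated median volume ratio. If the distributions match, we will interpret it as survival. If volumes fall markedly, we will label it swimmer yield, an upper bound on whole-planula survival. This applies even when S is below 120, because deaths can conceal splitting.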